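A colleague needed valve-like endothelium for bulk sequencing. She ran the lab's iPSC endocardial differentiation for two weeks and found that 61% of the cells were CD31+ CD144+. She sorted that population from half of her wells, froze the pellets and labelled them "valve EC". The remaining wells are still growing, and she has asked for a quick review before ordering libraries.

Those pellets probably include vascular endothelium, which passes the same gate and would make her profile look too vascular. She should stain the remaining wells live for CD144, LEPR and CLDN5, using antibodies to extracellular epitopes and a vascular positive control. Within CD144+, she should collect LEPR+ CLDN5− cells and divert the vascular CLDN5+ cells. LEPR retains both valve and chamber endocardium, whereas the familiar NPR3 would lose her valve cells. Because the sort is not widely validated, she should compare the fractions by qPCR, then label her sample "endocardial-enriched".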